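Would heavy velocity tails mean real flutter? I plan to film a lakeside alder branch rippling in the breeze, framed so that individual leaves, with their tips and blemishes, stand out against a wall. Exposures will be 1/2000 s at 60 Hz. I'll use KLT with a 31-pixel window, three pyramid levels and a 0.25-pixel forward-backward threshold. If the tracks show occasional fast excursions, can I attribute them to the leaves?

Best answer: Motion blur would be the common concern, but your exposure is short enough to set it aside. Rare large steps in an undulating scene can also be tracking errors, probably when features are so alike and changeable that one passes for another. Open water has this problem, and there you would move to a window of roughly 129 pixels, one level and an 8-pixel threshold.

Your frame contains distinct objects, though. Resolved leaves keep their identifying marks as they move, and foliage is a subject for which the ordinary settings work. It is reasonable to read the excursions as leaf motion in the image. Stay with your 31-pixel window, three levels and 0.25-pixel threshold.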